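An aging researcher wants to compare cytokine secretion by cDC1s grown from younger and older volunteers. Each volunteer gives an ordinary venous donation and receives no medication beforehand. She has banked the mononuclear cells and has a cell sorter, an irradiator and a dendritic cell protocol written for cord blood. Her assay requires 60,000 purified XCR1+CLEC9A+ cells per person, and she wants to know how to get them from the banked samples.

**1. The usual approach, cytokine pre-expansion followed by OP9/OP9-hDLL1 coculture, may leave her short of cells. Why?**

Progenitors from non-mobilized adult blood can fail to multiply without feeders, and OP9 lines alone may support them poorly. She should plate them directly and replace parental OP9 with human bone marrow mesenchymal stromal cells (MSCs). These probably sustain growth while OP9-hDLL1 provides Notch signaling. Live yield can rise about tenfold, to roughly 100 cells per progenitor, with a larger cDC1-like share.

**2. How should she run the culture?**

A day early, she detaches the feeders with 0.05% trypsin and irradiates MSCs at 16 Gy and OP9-hDLL1 at 30 Gy. Each well of a round-bottom 96-well plate receives 2,250 MSCs and 750 OP9-hDLL1 in IMDM containing 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.

After 24 hours, she gently rinses off loose feeders and adds 1,000 sorted CD3−CD19−CD34+c-KIT+ cells. The cytokines are FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 ng/mL each), IL-7 (1 ng/mL) and M-CSF (0.5 ng/mL). She exchanges half the medium, with cytokines, every six to seven days and harvests between days 14 and 21.

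**3. How much starting material does she need, and what must she verify?**

Laboratories differ in their results, and serum-free OP9 culture may also work. She should therefore pilot both feeder mixtures in each age group, choosing a harvest day and counting XCR1+CLEC9A+ cells. Broader gates overstate her supply, and CD141 also marks CD14+ monocytic cells. Sorting is necessary because cDC2-like cells grow too.

Progenitors needed = target cells ÷ (gated yield per progenitor × sorting recovery).

Supposing a yield of 10 and a recovery of 0.6, she needs 10,000 progenitors in ten wells. At about 15,000 progenitors per 100 million mononuclear cells, that takes roughly 70 million mononuclear cells per volunteer.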